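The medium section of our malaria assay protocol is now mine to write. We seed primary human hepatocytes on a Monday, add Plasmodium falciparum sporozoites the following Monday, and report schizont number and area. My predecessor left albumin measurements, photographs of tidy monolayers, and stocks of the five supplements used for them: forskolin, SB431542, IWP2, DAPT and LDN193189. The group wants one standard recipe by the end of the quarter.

Above all, I must try the supplements separately and judge them by the parasites. Albumin and tidy monolayers only describe the host. The full set keeps cells differentiated, but I should expect schizont number and area to be no better than in B27 medium, and likely worse.

So my baseline is Williams' E with B27 and no serum. We report two endpoints, which makes DAPT at 5 µM attractive, as it helps both. I'll also try SB431542 at 10 µM for number and IWP2 at 0.5 µM for area. Neither forskolin nor LDN193189 has a demonstrated benefit.

Could I just combine the three good ones? That assumes their effects add up, and all three are already in the disappointing cocktail. The trio is untested, so it would have to beat my baseline and my best single arm.

I'll start dosing on Tuesday, refresh daily, and carry on after the three-hour inoculation. Each run gets one donor and one sporozoite batch. Day three is too soon for size differences, so I'll image on days five and seven, counting host nuclei too. I won't write the recipe until I have three independent runs.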